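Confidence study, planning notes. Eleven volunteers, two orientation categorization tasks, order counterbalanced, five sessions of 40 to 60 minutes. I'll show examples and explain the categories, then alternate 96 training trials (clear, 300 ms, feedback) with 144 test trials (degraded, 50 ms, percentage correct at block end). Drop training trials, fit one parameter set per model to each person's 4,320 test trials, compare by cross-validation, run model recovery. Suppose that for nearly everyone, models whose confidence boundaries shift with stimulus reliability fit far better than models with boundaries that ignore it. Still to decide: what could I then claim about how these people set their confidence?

The comparison turns on whether the same internal measurement gets a different rating when the stimulus is less reliable. As long as all models let sensory noise vary with reliability, the fixed model already captures the effect of noisier measurements. Its failure then points to the boundaries themselves moving.

Could I have taught that adjustment through feedback? People would need to learn which responses pay off at each reliability. Trial-by-trial feedback comes only with clear, 300 ms stimuli, so it teaches the categories without showing how to handle degraded ones. The test score is one number pooled over 144 trials and says nothing about confidence. It could affect effort or overall bias, but is far too coarse to teach separate boundaries for each level.

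One parameter set per person will average over any drift between sessions, but drift affects all reliability levels and should mostly look like extra noise. Cross-validation accounts for the shifting models' additional parameters, and model recovery will show whether the two families are distinguishable with this many trials.

With good recovery, I can claim that nearly all these people take their sensory uncertainty, or a cue that tracks it, into account when setting confidence in these tasks, without being trained on how to do so. Whether the adjustment is specifically Bayesian is a separate question, to be settled by comparing the shifting models with one another.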